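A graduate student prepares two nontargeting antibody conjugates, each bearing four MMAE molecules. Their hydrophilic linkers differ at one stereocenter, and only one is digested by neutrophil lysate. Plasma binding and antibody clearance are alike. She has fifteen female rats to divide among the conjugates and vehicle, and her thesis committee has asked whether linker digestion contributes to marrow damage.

She should give 10 mg/kg intravenously on days 1, 8, 15 and 22, and compare the conjugates late.

**1. Why is one injection insufficient?** Early toxicity apparently follows hydrophobicity, which these linkers share. Damage from cleavage seems to require repeated exposure.

**2. Which measurements decide the question?** Neutrophils and reticulocytes on days 22 (predose) and 29 decide it, together with day 29 marrow histology.

**3. What if day 8 looks normal?** She should continue unchanged. The proposed timing rests on sparse evidence, and watching for later divergence is how she tests it.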